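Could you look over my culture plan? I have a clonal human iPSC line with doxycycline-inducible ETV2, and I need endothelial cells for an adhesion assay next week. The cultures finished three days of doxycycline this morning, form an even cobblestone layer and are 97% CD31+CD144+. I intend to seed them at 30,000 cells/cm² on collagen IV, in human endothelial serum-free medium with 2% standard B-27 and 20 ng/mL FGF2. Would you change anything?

The usual approach is to give cells a supplemented medium and room to grow, and its flaw appears when stem cells are still being converted by ETV2. During those three days, insulin can lower purity, and a medium such as LaSR can leave most cells unconverted. That stage calls for a nearly confluent monolayer in plain DMEM/F12 with doxycycline alone.

Your cells have finished induction and are already 97% double-positive, so that concern does not apply. The insulin in B-27 is acceptable now, and growth is what you need. Go ahead as planned.

1. Replate today on collagen IV at 30,000 cells/cm² in the medium you describe, without sorting.
2. In two days, count the cells and repeat the CD31/CD144 stain. Results with ETV2 vary between labs, so confirm that your line holds its purity.
3. Check acetylated LDL uptake, cord formation and ICAM1 induction by TNF-α before the adhesion assay.

Expect growth to slow by about day 15 from the start of induction, which should leave time for your experiment.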